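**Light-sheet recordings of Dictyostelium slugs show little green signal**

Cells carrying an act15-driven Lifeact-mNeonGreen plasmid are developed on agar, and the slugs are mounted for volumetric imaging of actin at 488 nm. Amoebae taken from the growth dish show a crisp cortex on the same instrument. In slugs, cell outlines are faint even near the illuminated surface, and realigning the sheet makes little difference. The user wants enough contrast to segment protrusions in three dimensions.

**Likely cause.** When its own C-terminus is free, mNeonGreen can work well during growth yet lose most of its fluorescence by the slug stage. Degradation is suspected but unproven. More laser power adds light damage without restoring the reporter.

**Remedy**

1. Establish which end of the partner accepts a tag. Lifeact accepts one at its N-terminus.
2. Rebuild in the order mNeonGreen, linker, Lifeact, stop codon. This is the change that matters most.
3. For any reporter whose fluorophore must be last or unfused, substitute Achilles. It works with the 488 nm line and a GFP emission filter.
4. For additional channels, favor mScarlet-I over mCherry and mTurquoise2 over mTagBFP2. Both mCherry and mTagBFP2 can aggregate in slugs, and mTagBFP2 can shift Lifeact rearward.
5. Consider coaA in place of act15 for more even expression, but do not expect it to recover the lost signal.

**Verification**

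1. Prepare both mNeonGreen orientations and an Achilles fusion with the same vector and promoter. Image them with identical settings.
2. Examine fully labeled slugs before adding unlabeled cells. A failing reporter can leave a few convincing cells that pass for sparse labeling.
3. Measure background-subtracted intensity in growing cells and in the front and back of about ten slugs per construct.
4. Calculate retention as median slug intensity divided by median growing-cell intensity. A value far below that of Achilles points to the fluorophore or its position.
5. Look for aggregates, and confirm the pattern with an independent actin marker such as phalloidin.

**Scope.** The evidence is limited to plasmids in one strain, and results from other laboratories are mixed, so verify the remedy in your own cells. Reversal is established only for Lifeact, while an Achilles fusion to Lifeact is untested and needs its own localization check.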